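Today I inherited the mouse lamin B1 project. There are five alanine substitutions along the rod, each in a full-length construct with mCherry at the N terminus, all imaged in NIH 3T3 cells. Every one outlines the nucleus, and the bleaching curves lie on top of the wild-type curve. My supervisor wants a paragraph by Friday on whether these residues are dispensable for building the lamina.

I seem to have two results, but they share a weakness. Lamin B1 keeps its farnesyl group, which could both park a badly assembled protein at the envelope and keep it still.

So I need six more plasmids: wild type and all five mutants, each with the CaaX cysteine replaced by serine. I will run all twelve in 3T3 cells at matched brightness, plus free mCherry. Unanchored mutants must be judged against unanchored wild type, whose rim will also be weaker.

I will score localization in about 200 cells each at 24 and 48 hours, then bleach each compartment separately and calculate (plateau − postbleach)/(prebleach − postbleach). Extra mobility or cytoplasmic signal appearing only in an unanchored mutant would suggest that the lipid was compensating. I would follow that with sedimentation of purified protein.

Support for this masking is slim and comes from fly lamin, so my pairs will be the check for mouse. Endogenous lamins could still hide something. Friday's paragraph will say that we detected no difference in farnesylated lamin B1 and that a defect hidden by anchoring remains possible.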